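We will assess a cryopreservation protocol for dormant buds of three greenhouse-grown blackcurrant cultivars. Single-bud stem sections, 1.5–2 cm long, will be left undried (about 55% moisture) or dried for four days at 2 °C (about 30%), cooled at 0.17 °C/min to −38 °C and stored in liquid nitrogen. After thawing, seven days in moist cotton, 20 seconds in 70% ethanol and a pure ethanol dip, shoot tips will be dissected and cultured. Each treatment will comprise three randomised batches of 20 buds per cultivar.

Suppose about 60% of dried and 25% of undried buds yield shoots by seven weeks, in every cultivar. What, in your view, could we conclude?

I'll follow a bud through the procedure. During four days at 2 °C it loses water slowly and stays dormant. It then cools for roughly four hours, while ice forms outside its cells and draws more water out. At 30% moisture, it has little freezable water left when it enters liquid nitrogen. At 55%, it is more likely to suffer damaging ice formation during cooling or thawing. After thawing, it spends a week rehydrating and repairing, meets ethanol briefly, and has its tip cut out and cultured.

Could those other steps be killing many buds? Drying might kill some, but that would count against the dried group, so it cannot explain their advantage. The ethanol exposure is short, and the tip is sheltered by scales that are then removed. Dissection and culture may cost some tips, but both groups undergo them, and 60% recovery shows that these steps spare most dried buds. To create the whole gap, handling would have to cut the yield of undried buds to less than half that of dried ones in every cultivar. After a week in moist cotton has brought their water contents closer together, that seems unlikely.

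I also wonder whether greenhouse buds are fully cold hardened. Incomplete hardening could lower recovery and increase the benefit of drying, but both groups share that history. It affects how far I would extend the percentages to field material, without undermining this comparison.

I would conclude that drying to about 30% moisture substantially improves recovery under this protocol, by about 35 percentage points or 2.4-fold, in all three cultivars. Reduced ice injury is the likeliest reason, and shoot production shows that the surviving tips can really regrow. The 60% is a useful recovery rate for the whole procedure. I would need unfrozen controls to say how much of the remaining loss comes from freezing itself, but I do not need them to choose the dried treatment.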